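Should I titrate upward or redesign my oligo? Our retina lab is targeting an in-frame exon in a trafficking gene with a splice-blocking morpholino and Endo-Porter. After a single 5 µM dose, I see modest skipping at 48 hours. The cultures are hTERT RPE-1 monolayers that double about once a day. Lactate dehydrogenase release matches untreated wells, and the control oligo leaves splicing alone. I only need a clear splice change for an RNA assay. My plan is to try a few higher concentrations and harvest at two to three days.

Go ahead with the titration. An early harvest can be misleading in mature retinal organoids, where skipping may build over several weeks, possibly because the oligo enters the tissue slowly and persists in cells that no longer divide. Your cells form a monolayer and double daily. They are directly exposed to the medium, and each division dilutes the morpholino they have taken up, so waiting weeks would lose signal.

Try 2.5, 5, 10 and 15 µM, holding Endo-Porter and seeding density constant, and include the control oligo at each concentration. Collect RNA at 48 and 72 hours. Quantify both RT-PCR products and express skipping as 100 × skipped / (skipped + full-length). Repeat your toxicity assay across the series, then take the lowest concentration that gives enough skipping without harming the cells. Quantitative PCR for the exon-containing transcript will provide an independent check.

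If the response stays weak throughout the tolerated range, check delivery with a fluorescent control morpholino. If delivery is good, try an oligo against the exon's other splice site.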